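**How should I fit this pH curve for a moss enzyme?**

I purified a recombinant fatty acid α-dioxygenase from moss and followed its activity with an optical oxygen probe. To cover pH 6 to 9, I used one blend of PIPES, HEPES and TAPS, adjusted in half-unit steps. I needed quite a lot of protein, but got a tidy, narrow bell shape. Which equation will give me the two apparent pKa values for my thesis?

**Accepted answer**

The PIPES and HEPES in every sample are what catch my eye. Some α-dioxygenases are inhibited by these sulfonate buffers, as well as by phosphate, and TAPS is unvalidated. Since inhibition can depend on protonation, your fitted pKa values might describe the blend's effects more than the enzyme's catalysis.

Before fitting, repeat the curve with one buffer per assay, at 0.1 M. Use acetate for pH 6, Tris–HCl for 7–9 and glycine–NaOH for 9–10. Keep substrate, detergent and temperature fixed, and confirm that the pH holds. Run pH 9 in both Tris and glycine, and show them separately, because a gap there reveals a buffer effect.

Little is known across this family, so test your protein directly. Spike rising concentrations of each blend component into a Tris assay at pH 7, with controls of equal pH and ionic strength. Drop anything that progressively slows the reaction beyond your replicate noise.

You may find a broad plateau. Fit a narrow bell only if a second buffer confirms it.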